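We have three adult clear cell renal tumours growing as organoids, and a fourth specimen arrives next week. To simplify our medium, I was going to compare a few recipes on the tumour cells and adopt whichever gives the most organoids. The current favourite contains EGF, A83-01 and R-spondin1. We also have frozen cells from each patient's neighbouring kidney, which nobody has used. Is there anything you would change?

Thaw those kidney cells, because your highest count could come from normal epithelium hiding in the tumour cultures. Seed both tissues equally, side by side, and subtract one ingredient at a time. Compare each with its own full-recipe control after a fortnight. You want omissions that the cancer tolerates and the kidney does not, which driver mutations cannot reliably predict.

Expect A83-01 and R-spondin1 to fit that description, and expect the cancer to need EGF. Start next week's specimen accordingly, and genotype your existing cultures before trusting them in this comparison.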